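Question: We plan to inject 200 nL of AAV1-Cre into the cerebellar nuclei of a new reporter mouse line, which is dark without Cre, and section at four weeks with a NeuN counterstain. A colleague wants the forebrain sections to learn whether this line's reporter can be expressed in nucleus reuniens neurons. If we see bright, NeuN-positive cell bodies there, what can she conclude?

Best answer: Most people would ask about spontaneous reporter expression, but your line is dark without Cre.

What catches my eye is a permanent mark, read far from where a mobile agent was delivered. That misleads whenever the mark is used to name its source, because an unintended route gives the same signal. In cerebellar tracing, AAV1-Cre can infect parabrachial neurons despite a neat injection spot, probably by running along the superior cerebellar peduncle. Their targets in reuniens are then mistaken for cerebellar ones.

That may well happen in your mice. But your colleague is asking whether the reporter works in those neurons, and Cre arriving by either route tests that equally well. She can conclude that the line expresses its reporter in at least some reuniens neurons after recombination. Inject as planned and give her the sections.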